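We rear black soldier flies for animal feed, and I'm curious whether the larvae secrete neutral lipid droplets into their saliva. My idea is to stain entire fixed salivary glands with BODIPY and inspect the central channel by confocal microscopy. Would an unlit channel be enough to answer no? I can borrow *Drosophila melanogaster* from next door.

Treat that result as unknown. In *Drosophila willistoni* male accessory glands, the lipid dye LipidTox largely misses globules that stain after puncturing. Your organ and dye might or might not share the problem, which would make real droplets look absent. Stain a few opened and intact salivary glands together, including *D. melanogaster* male accessory glands as a positive control. Confirm by transmitted light that saliva remains, and retest dark, opened samples with a second dye, such as LipidTox. Report none detectable only when retained saliva stays dark with both and the controls stain.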